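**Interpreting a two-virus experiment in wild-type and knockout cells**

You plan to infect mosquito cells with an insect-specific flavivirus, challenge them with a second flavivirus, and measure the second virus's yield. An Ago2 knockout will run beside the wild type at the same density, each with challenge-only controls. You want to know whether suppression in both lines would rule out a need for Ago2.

**Problem:** Those controls never reveal what the first virus does to the cells. Within roughly four days, Binjari virus leaves Ago2-knockout Aag2 and RNAi-deficient C6/36 cells with under half their normal viability. Other pairings need testing. The injury probably adds to suppression, though competition for resources is also possible, and either could hide the loss of the normal mechanism.

**Check:**

1. Give each line the first virus alone, alongside its own uninfected control, in triplicate.
2. Inspect the cells and run an MTT viability assay on the intended challenge and harvest days.
3. Divide each line's blank-corrected infected signal by its uninfected signal.
4. If both lines remain comparably healthy, also measure viability after double infection and compare intracellular first-virus loads.

**Action:** A clearly larger loss in the knockout, or severe loss in both lines, marks the comparison as confounded without identifying what suppresses the second virus. Interpret the knockout only when health holds through harvest and loads are similar. Failing that, measure exclusion in RNAi-competent cells cleared of resident viruses, and report Ago2's role as unresolved.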